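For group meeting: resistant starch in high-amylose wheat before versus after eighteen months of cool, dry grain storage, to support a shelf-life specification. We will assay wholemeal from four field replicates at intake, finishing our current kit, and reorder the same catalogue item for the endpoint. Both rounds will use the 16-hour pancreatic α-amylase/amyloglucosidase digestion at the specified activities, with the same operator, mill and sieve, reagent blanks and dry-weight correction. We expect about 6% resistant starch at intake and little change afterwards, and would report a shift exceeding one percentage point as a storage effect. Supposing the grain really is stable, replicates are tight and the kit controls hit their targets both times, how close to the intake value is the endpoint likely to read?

Keeping the operator, mill and sieve constant, with blanks and dry-weight correction, covers the obvious sources of drift. What changes is the kit, which after eighteen months will almost certainly contain different enzyme lots.

How much that matters depends on the sensitivity of the residue to digestion rate. If the wholemeal is about 60% starch, a reading of 6% means that a tenth survives 16 hours. On a rough first-order model, digestion only 7–8% faster or slower moves that reading by a full percentage point. A truly indigestible core would reduce this sensitivity, but native high-amylose granules cannot be assumed to have reached a plateau.

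Matching the specified activities helps, but those units are measured on soluble substrates. Pancreatic amylase preparations can also carry protease and lipase, which the amylase specification does not fix. In wholemeal, where protein surrounds granules and lipid complexes with amylose, lots with equal nominal activity could therefore digest starch at different rates.

The kit controls would not necessarily reveal this. They do not share the wheat's matrix, and a highly resistant control responds proportionally less to a rate change, so it could pass while the wheat shifts. Tight replicates offer no protection either, because all four share the same reagents. Storage time and enzyme lot are completely confounded.

The endpoint might read near 6%, but agreement within a few tenths cannot be expected with confidence. A difference of a point or more in either direction is plausible in perfectly stable grain, enough to trigger a false storage effect.

I would support the study with one addition. Seal portions of dry intake grain from each field replicate at −80 °C, then mill and assay them alongside the stored grain using the endpoint kit. Apply the one-point criterion to that paired difference.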